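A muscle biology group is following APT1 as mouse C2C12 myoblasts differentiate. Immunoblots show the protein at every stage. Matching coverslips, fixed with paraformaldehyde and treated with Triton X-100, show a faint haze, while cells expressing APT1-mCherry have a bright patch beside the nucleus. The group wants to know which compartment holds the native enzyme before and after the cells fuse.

Start from what makes a pixel bright. Roughly,

signal = protein amount × accessible fraction of epitopes × detection efficiency + background.

A blot uses denatured protein, so it can succeed even when accessibility in fixed cells is near zero. Overexpression compensates by raising the amount. At native levels only background may remain, and longer exposure brightens that too. The fusion cannot substitute, because a fluorescent tag appears to shift APT1 toward the Golgi and plasma membrane.

The term to change is therefore accessibility, which suggests denaturing the fixed specimen. Omit Triton and soak quenched coverslips for 30 minutes in 5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0. Keep them covered with buffer for 5 minutes at 95°C, cool, rinse at least three times with PBS, and block overnight before staining.

In human cells this can reveal predominantly mitochondrial APT1. Masking remains an inference, however, and experience elsewhere is inconsistent, so test it in these mouse cells. Knockout sets the amount to zero, meaning that true signal must vanish. Apply that test to both treatments, and check TOM20 staining and myotube attachment.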